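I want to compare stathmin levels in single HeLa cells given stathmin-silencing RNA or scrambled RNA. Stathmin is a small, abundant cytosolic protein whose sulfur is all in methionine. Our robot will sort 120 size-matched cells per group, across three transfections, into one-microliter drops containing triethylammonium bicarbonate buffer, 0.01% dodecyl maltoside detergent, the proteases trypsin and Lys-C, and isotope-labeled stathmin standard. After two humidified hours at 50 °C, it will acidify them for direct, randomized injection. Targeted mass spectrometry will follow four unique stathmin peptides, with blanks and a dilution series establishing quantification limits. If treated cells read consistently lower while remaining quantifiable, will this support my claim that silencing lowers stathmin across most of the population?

The drops contain no reducing or alkylating reagent, so will stathmin digest properly? Those steps break disulfide bonds and cap cysteines. With all its sulfur in methionine, stathmin has no cysteine, and their omission costs nothing. It is also soluble and largely disordered, so once the detergent opens the cell, trypsin and Lys-C should reach it readily in either group.

Could handling make treated cells read falsely low? A microliter at 50 °C can lose water, peptides can stick to surfaces, and methionine can oxidize. However, the incubation is humidified, and the labeled standard shares the drop from the start. Matching labeled and natural peptides undergo essentially the same losses and ion suppression, which preserves their ratio. Any gap in digestion between cellular protein and standard should apply to silenced and scrambled cells alike, while randomized injection spreads instrument drift across both.

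Might the low readings just be background? An abundant protein at around a million copies amounts to roughly two attomoles per cell, so silencing could bring it near the instrument's limit. But the blanks and dilution series locate that limit, and the question assumes that treated cells remain above it. Agreement among four unique peptides would also make interference, or a phosphorylation change at one site, an implausible explanation.

Do these cells speak for most of the population? Smaller cells contain less protein, but size matching removes that explanation for a decrease. Uneven transfection would appear as treated cells overlapping the controls, which individual measurements can reveal. With 120 cells, the sampling uncertainty on a proportion is at most about nine percentage points if cells are independent. Shared transfections widen that somewhat, but a large majority reading low in all three would be well clear of one half.

Consistently lower, quantifiable readings would support the claim that silencing lowers stathmin across most of the population. I am confident in that reading and would run the experiment as described.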